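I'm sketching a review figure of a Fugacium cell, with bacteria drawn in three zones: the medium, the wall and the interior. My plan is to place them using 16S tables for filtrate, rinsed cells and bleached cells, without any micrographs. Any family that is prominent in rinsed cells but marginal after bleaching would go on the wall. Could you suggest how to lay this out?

Add a fourth category, drawn as a bracket spanning wall and interior. Placing those families on the wall would assert something your tables cannot show. The same rule would leave the chlamydial symbiont of Cladocopium out of the interior, where it does live, since bleaching cuts its large read share to no more than a few percent. Fugacium could have similar residents.

Use the contrast between filtrate and rinsed cells to decide which families belong with the alga. Beside each, print both its rinsed and its bleached percentage. Avoid splitting icons between zones according to the ratio of those numbers, which come from different totals and do not give the fraction inside.

Move a family out of the bracket only when images locate it. Look for, or ask a collaborator for, taxon-specific fluorescence in situ hybridization of rinsed, unbleached cells, with an antisense control and counts from orthogonal confocal views of a few dozen positive cells. Clear internal signal earns an interior icon, and wall-only signal earns a wall icon for the material examined.

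In this draft, put the depleted families in the bracket and caption it "inside or tightly attached, location unresolved".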